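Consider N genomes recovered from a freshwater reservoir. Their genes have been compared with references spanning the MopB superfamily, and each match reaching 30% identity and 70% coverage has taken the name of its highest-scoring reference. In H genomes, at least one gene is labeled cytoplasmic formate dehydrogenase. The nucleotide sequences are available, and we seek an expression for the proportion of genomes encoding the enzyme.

A score sums contributions from hundreds of positions, whereas the metal ligand occupies one. Cofactor-less NuoG shares the enzyme's domains, so it can score closer to an enzyme reference than to the available NuoG references. Hence H/N is only an upper bound on detected carriers.

Since scores barely register the ligand, we must read it directly. Align every full translation, preserving selenocysteine, with both families, and locate the ligand column from a known structure. Let R genomes have a candidate with cysteine or selenocysteine there, and let U others have unresolved candidates. Prevalence is R/N, or (R + U)/N including unresolved cases.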